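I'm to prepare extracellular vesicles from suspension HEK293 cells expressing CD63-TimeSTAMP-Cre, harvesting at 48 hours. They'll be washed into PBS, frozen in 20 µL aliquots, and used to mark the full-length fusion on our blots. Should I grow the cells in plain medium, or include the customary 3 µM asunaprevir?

Using the drug means holding back a reaction while its substrate is packaged. That becomes a problem when someone needs the reaction to resume, because removing a block doesn't guarantee a restart. With this self-cleaving linker, vesicles made in drug release almost no Cre even after washing and days of warming, for unknown reasons. If I wanted free Cre, I'd choose plain medium.

But these aliquots are meant to mark the intact fusion, so nothing ever has to be released. Plain medium would only move some of my signal from 100 kDa down to 38 kDa. I'll keep 3 µM asunaprevir in from transfection to harvest, then purify and freeze as usual.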